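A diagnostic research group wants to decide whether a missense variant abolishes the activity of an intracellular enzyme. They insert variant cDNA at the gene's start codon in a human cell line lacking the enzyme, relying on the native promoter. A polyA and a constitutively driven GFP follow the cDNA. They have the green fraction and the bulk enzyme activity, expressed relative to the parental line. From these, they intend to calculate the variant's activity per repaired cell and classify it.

Let f be the fraction of cells making the enzyme, and let a be their activity relative to normal. For a cell-intrinsic function, background-subtracted bulk activity is roughly B = f × a, so a = B/f.

Substituting the green fraction G gives B/G = a × (f/G). The estimate is therefore right only when f/G is near one.

Nothing in this donor guarantees that. GFP is transcribed separately, and its promoter may suppress the native promoter despite the polyA. G can be one half while f is almost zero, making a harmless variant look inactive. Evidence for this failure is confined to one locus, so it needs testing here.

Insert wild-type cDNA with the same donor and stain for the enzyme, using parental, unedited and donor-only controls. Subtract background to obtain f, and calculate f/G. If this is low although junction PCR shows frequent correct insertion, the design is at fault.

Rebuild both donors as cDNA without a stop codon, P2A, GFP, WPRE and polyA, with no internal promoter. A shared transcript couples f to G. Confirm this and normal staining intensity with the wild-type donor, then compare B/G between variant and wild type.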